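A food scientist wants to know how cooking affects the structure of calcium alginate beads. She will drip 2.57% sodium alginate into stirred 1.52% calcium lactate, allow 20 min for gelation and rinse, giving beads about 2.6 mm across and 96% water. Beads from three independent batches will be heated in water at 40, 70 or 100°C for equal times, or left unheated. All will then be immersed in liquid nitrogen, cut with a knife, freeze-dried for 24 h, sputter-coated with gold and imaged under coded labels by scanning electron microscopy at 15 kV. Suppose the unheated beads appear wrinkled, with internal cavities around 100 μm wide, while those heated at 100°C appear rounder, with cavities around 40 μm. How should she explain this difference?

I start with the water, since it makes up 96% of the bead. In the wet gel, it occupies a polymer mesh with openings of roughly nanometres to tens of nanometres. Cavities of 40 to 100 μm are thousands of times larger, so I need a step that creates them.

Heating could contract the network, expel water and redistribute calcium. Next comes liquid nitrogen, which boils into an insulating vapour layer. A 2.6 mm bead takes seconds to freeze, far too slowly to vitrify. Ice crystals grow and push the alginate into sheets between them. Freeze-drying removes the ice, leaving holes, and the microscope images the remaining sheets. This readily produces cavities of the size seen, so it could account for essentially the whole pore structure.

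Would identical preparation cancel that? I don't think so, because changes in water content, bead size and stiffness alter ice growth. They also alter shrinkage during drying, which can be substantial with only 4% solids. The wrinkled beads may well have been smooth and round while wet.

She should describe the cavities as most likely ice-crystal imprints, and the wrinkling as probable drying deformation. A consistent difference suggests that heating changed how the gel freezes and dries, perhaps by making it denser, but does not show that cooking shrank existing pores or rounded the beads. I would compare wet beads for shape, diameter, water content and stiffness, then examine unfrozen sections by confocal microscopy, where real 100 μm cavities would be obvious.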